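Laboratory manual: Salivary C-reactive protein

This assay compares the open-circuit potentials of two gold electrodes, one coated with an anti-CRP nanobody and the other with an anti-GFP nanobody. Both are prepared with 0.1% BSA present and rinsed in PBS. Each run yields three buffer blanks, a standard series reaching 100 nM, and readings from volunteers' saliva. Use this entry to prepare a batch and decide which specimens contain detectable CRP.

1. The evening before, place both electrode types at 4 °C in 1× PBS with 10 nM lysozyme (about 0.14 µg/mL). Otherwise, passing contact with protein may raise the anti-GFP potential despite BSA and perfect blanks. Genuine responses may be only around ten millivolts, so subtracting a few spurious millivolts seriously distorts them.
2. In the morning, wash off the storage solution with 1× PBS. Equilibrate for 15 minutes in room-temperature sample buffer.
3. Obtain baselines in 0.001× PBS after rinsing in it. Apply specimens for 15 minutes at physiological ionic strength, then rinse and read identically to keep values comparable.
4. Run CRP-free matrix and all standards on treated and untreated spares, because support for this treatment is limited. Treated controls must remain within blank noise, and sensors must retain their response. CRP is acidic and might associate with lysozyme, so try another dilute protein blocker if it interferes.
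5. Put the cutoff three standard deviations beyond the protein-exposed control mean, in the binding direction. Keep reviewing individual control traces, since clinical specimens occasionally move even treated electrodes.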